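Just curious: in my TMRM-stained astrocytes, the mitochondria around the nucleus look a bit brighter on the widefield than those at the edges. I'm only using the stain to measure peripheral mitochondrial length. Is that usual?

Yes, that's usual. Astrocytes are thickest around the nucleus and mitochondria crowd together there, so widefield adds light from overlapping and out-of-focus ones. At the thin edges you're mostly seeing them singly, and the difference alone doesn't imply a different membrane potential.

It won't affect your length measurements as long as the peripheral mitochondria stand out clearly from end to end. Set focus and exposure for the edges, even if the centre saturates a little, and crop out the perinuclear region or use a local threshold so dim tubules aren't split into pieces. Keep the illumination low, since TMRM phototoxicity can fragment them.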